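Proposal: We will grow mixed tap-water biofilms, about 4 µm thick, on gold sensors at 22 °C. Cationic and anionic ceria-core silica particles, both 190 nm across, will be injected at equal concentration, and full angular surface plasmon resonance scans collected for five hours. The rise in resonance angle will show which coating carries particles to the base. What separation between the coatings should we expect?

Review: You are measuring an addition to something that may itself change in response. When a signal reports only the total material in a region, any of the original contents that leave are subtracted from whatever arrives, and the sum can be negative.

Your region is the bottom 300–400 nm of the film. Particles entering it raise the angle, while loosening of the biofilm can lower it. In the one species for which there is evidence, the angle can fall for about eight hours whether or not particles penetrate, probably through such loosening. I suspect your community could do likewise. You would then see two similar falling curves and might reject a coating that works.

Please make reflectivity at the dip minimum your main early measurement, since particles scattering light near the gold make the dip shallower even while its angle falls. Fit each dip for both values, without rescaling individual scans, and inject once both have levelled off. Subtract the values at injection, then the changes in a particle-free control. A penetrating coating should give a sustained reflectivity rise beyond replicate variation. The waveguide feature near the total internal reflection edge is no substitute, as it can be faint and vanish during exposure. To learn whether this holds for tap-water films, extend one set to 24–48 hours, look for a late angle rise above baseline, and confirm particle depth by confocal imaging.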